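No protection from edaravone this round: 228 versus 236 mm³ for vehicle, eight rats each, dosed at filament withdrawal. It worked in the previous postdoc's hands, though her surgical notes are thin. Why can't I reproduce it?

My first suspicion is that your strokes leave less to rescue than hers did. Around 230 mm³ is a substantial infarct, and longer occlusion or poor reflow could erase edaravone's benefit. Compare her vehicle volumes with yours, and look for occlusion time, filament size and anesthetic in her animal records, or ask her. If hers were smaller, try 60 minutes of occlusion. Confirm reflow by Doppler, and check whether she reopened the common carotid.

Next comes the drug, which oxidizes in solution. Use the clinical formulation, or dissolve fresh powder in a little NaOH, dilute in saline, adjust to about pH 7.4 and use promptly, protected from light. A common regimen is 3 mg/kg intravenously at reperfusion, repeated 30 minutes later, so check whether she dosed twice or started earlier.

The results may also disagree less than they seem to. If your SD is around 50 mm³, your confidence interval still includes roughly 25% protection, and her estimate may have been inflated by small groups or unblinded scoring.

I'd run a few vehicle rats to establish reflow and a moderate infarct, then repeat with fresh drug, randomized and blinded, at about 18 per group for a 20% effect at that variability. Score cortex separately, since that's where rescue usually shows. If that's negative too, accept it and consider mild hypothermia as your positive control.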